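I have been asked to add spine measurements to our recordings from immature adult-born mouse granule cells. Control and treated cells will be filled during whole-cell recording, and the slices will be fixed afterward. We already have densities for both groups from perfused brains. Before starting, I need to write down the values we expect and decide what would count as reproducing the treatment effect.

My first instinct is to predict higher counts, since bright fills show thin spines and CA1 neurons can gain spines after slicing. But that gain concerns unpatched cells of a different type. Young granule cells can come out about 45% lower even when brilliantly filled, possibly because new spines retract.

I will therefore take each group's perfused mean, matched for cell age and dendritic layer, and multiply it by 0.56. If both groups fall proportionally, the gap between them will nearly halve while their ratio holds. A similar treated-to-control ratio is thus my test of agreement, and the smaller gap goes into my power calculation. The two preparations stay separate in the analysis.

That multiplier has little evidence behind it, so I need a pilot with a set time since slicing, filling duration and fixation. Dividing its filled mean by the perfused mean will give me our own factor. I will also image unpatched labeled neighbors, to see whether any deficit is already there without the pipette.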